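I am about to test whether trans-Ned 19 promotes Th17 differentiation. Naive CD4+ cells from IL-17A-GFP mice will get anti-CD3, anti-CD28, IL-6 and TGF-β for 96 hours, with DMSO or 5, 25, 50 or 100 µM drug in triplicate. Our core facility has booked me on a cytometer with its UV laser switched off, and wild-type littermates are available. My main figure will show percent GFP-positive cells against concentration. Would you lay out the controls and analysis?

The essential addition is a full dose series in wild-type cells, so that every concentration gets its own gate. Trans-Ned 19 can add GFP-channel signal despite the UV laser being off. A DMSO gate can therefore produce a false increase that follows dose and repeats across triplicates. The evidence comes from one laboratory and supplies no general correction factor, so measure the shift on your cytometer.

1. Polarize littermate cells with DMSO and all four concentrations. Match the reporters' activation, exposure time, washing and acquisition settings.

2. Leave the UV channels unused, and inspect all other detectors for signal from the drug.

3. Place a cutoff at the 99.5th percentile of each wild-type sample. Apply it only to reporters given the same dose. These percentages make your main figure.

4. If you also report brightness, subtract the corresponding wild-type median on a linear scale, since positive cells carry the compound too.

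5. As a check, apply the DMSO gate to everything. At each dose, call the fraction of wild-type cells above it f and the fraction of reporters above it p. The true fraction is approximately (p − f)/(1 − f), provided real positives clear that gate. This should roughly match step 3. If f climbs as much as p, background could explain the rise.

6. Confirm any surviving increase by IL-17A ELISA and with another antagonist, such as BZ194, at roughly tenfold higher concentrations. Real induction can coexist with the background.

7. Measure proliferation as well. Expect partial inhibition of division around 50 µM and a block around 100 µM, so interpret cytokine results at those doses separately.

If the wild-type cells show no GFP-channel shift at any concentration, one common gate will do.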